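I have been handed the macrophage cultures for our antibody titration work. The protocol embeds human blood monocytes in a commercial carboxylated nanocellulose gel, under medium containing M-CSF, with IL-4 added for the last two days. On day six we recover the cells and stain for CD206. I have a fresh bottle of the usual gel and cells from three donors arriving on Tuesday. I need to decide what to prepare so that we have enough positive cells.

The medium contains M-CSF and IL-4, and that tells me where the CD206 signal will come from. M-CSF supports survival and differentiation, and IL-4 drives up the receptor. I only need the gel to hold the cells.

I would worry about the fibril surface if I were relying on the gel to induce CD206 without cytokines. In that situation, carboxylated material can yield about half the positive fraction that phosphorylated material does, and I would order a 0.5% phosphorylated gel and dilute it as little as possible. Here the inducing signal is supplied directly, so I have no reason to change materials or requalify the protocol.

I will use the bottle we have and embed the cells according to our usual instructions. Before Tuesday, I will check the dates and storage of both cytokines and prepare fresh aliquots. Each donor will get a well without IL-4 for comparison. On day six, I will gate on live single cells, record the positive fraction and intensity, and proceed with the titration.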